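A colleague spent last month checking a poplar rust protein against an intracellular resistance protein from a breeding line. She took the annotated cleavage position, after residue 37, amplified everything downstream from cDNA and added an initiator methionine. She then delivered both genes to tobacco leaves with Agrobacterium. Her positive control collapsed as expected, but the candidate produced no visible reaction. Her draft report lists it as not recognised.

The report should say that the candidate is unresolved. Its verdict depends on a single boundary, placed unusually far into the protein by software. If that prediction overshoots by even a few residues, the construct may lack something essential for stability or recognition. The positive control cannot expose this fault because it uses another effector.

She should return to the cDNA and recover the complete open reading frame. From it she can express the uncut protein and versions lacking 20, 26 and 32 residues, each with a start codon and the native stop. Any different site from a second predictor belongs in the set too. The intermediate forms matter because an intact signal peptide prevents recognition of some effectors.

All should go into her original vector and be infiltrated beside the existing construct and control pair, with and without the resistance gene. If a longer form repeatedly causes necrosis only with that gene, she has evidence of recognition and probably cut too much initially. That would not locate natural cleavage. If all remain silent, resistant and susceptible poplar are worth testing where practical, since tobacco can miss weak responses.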